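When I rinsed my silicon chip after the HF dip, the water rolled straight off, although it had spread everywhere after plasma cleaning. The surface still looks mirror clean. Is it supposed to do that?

Yes, that's exactly what should happen. Plasma cleaning leaves a thin oxide covered in hydroxyl groups, so water spreads across it. HF removes that oxide and leaves hydrogen-terminated silicon, which repels water. Seeing the rinse roll off is the usual sign that the dip has worked, and the mirror finish stays because you've removed only a few nanometers at most.

Finish your normal rinse, dry gently with nitrogen and, if the next step needs bare silicon, move on within about 15 to 30 minutes, since oxide slowly regrows in air. If you need an aqueous solution to spread evenly instead, a brief oxygen plasma will restore wetting, though it also puts the thin oxide back.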